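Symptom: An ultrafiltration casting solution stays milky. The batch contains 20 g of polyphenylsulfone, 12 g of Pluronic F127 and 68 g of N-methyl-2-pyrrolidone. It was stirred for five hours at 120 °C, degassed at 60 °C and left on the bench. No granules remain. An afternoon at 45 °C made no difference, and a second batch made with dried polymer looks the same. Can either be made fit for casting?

Probably, by chilling. This composition forms two phases from 20 °C up to the solvent's boiling point, so no warm hold will clear it. With all heating finished, seal the flask and cool it to about −16 °C, even if it gels. The necessary time is not established, so start with overnight. Let it return, still sealed and unheated, to 20–25 °C. Once it is transparent and free of lumps, cast promptly using room-temperature glass and blade. The solution is metastable and stays clear only because demixing restarts slowly. Do not rewarm it. If haze lingers, chill for longer before reformulating.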